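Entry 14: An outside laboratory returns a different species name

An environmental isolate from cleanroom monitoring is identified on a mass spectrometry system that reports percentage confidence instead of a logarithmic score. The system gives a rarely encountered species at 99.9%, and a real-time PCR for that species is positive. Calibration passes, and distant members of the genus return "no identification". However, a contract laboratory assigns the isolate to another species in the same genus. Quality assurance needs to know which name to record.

**Likely cause.** The database may lack the second species. Confidence values reflect only the references available, so an unlisted sister can match strongly while distant relatives are rejected. Shared primer sites can make PCR repeat the mistake.

**First action.** Look up the database's coverage. If close relatives are absent, record the genus with "sp." and list the instrument's call as presumptive. Stop here if the genus is sufficient.

**If the species matters.** Compare near-full-length 16S with type strains, but do not accept 97% or 98% identity as proof. Build a bootstrapped maximum-likelihood tree from concatenated genes such as *groEL*, *recA* and *gyrB*, and require the isolate to lie within a cluster of type and confirmed strains. Resolve doubt with reciprocal average nucleotide identity, using 95–96% as the boundary. Do not use a biochemical card to arbitrate.

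**Prevention.** Reports of this fault are few and laboratories' results conflict, so verify it on your platform. Add confirmed spectra where the software permits, and check that the nearest relative separates in both the calls and a dendrogram.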